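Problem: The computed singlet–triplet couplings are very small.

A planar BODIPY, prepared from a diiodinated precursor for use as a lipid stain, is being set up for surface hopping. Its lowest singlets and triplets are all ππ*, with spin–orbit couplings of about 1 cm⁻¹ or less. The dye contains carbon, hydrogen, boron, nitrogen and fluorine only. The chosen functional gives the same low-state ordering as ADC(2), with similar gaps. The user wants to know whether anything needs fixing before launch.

Small couplings among low states call for a wider search when iodine sits directly on the π system. In that case, high iodine lone-pair states supply the strong coupling, and functionals with little exact exchange place them too low. This dye retains no iodine, so it has neither those states nor C–I σ* states. Weak coupling is normal for such a fluorophore. Keep the functional you validated on the bright singlets and nearby triplets, include the states accessible at your excitation energy, and launch as planned. Expect little or no crossing over a few picoseconds.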